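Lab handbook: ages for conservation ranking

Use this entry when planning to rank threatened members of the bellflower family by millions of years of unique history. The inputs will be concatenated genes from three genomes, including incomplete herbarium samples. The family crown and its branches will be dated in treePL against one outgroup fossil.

These ages come from filtered, aligned genes, and bootstraps leave those preparations untested. In one family, if not more, reanalysis shifts the crown 15–20 million years despite a steady backbone.

1. Date each genome requiring 15%, 50% and 80% of genes per sample, because filtering can move mitochondrial ages.
2. Compare codon-aware and ordinary alignments with topology and settings fixed, to isolate any alignment effect.
3. Vary smoothing and calibration bounds separately, because they govern conversion to time.
4. Submit each species with its range of ages and ranks.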